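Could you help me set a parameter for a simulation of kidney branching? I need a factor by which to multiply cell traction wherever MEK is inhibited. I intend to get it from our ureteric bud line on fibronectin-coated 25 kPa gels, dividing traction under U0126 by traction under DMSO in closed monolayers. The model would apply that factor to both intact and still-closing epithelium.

One multiplier would point the wrong way for part of your model. In this line on these gels, the ratio exceeds one at 100% confluence but is below one at about 80%. The denominator is responsible: controls pull almost three times as hard at 80%, whereas inhibited cells stay about the same.

Measure DMSO and U0126 at both coverages in one run, with matched culture and treatment times. Inspect the absolute values to confirm which group shifts. Then fit control and inhibited traction separately for each state, and drop the universal factor.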